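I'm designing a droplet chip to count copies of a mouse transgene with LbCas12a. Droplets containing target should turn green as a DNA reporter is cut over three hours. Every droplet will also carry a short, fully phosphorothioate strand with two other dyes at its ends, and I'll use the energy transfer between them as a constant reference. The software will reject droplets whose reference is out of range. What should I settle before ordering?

Your reference signal depends on two dyes staying joined for three hours beside activated enzyme. Phosphorothioate won't ensure that, since LbCas12a still cleaves short strands fully modified with it or with 2′-O-methyl. The reference would fall only in droplets containing target, so your software could selectively reject positives and undercount the transgene.

Join the dyes with a strand made solely of locked nucleic acid (LNA). Leave no DNA positions, because partial substitution slows cutting without abolishing it. Full LNA gives complete protection to short strands in ordinary in vitro LbCas12a reactions. Start there for droplets, but confirm it on the chip, particularly as different labs report different outcomes for these chemistries.

Make a plain DNA copy of the reference too. Generate droplets with each version, both without target and with enough to activate nearly all of them. Image for five hours with rejection switched off. The DNA copy should lose energy transfer with target, while the LNA version matches its target-free droplets. Then set your acceptance window on the LNA reference and begin counting.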